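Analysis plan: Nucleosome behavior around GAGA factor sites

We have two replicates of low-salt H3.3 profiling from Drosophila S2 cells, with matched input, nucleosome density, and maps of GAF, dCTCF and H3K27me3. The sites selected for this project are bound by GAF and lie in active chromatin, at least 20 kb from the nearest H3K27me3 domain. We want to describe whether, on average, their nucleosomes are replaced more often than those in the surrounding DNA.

We will use H3.3 enrichment as an indicator of turnover in the usual way. That reading can fail at H3K27me3 boundaries, notably those bound by dCTCF, where H3.3 peaks although new-histone labeling is locally reduced. Our sites are far from any such transition and are bound by GAF, a class in which the two measures increase together. An additional labeling experiment is therefore unnecessary for this question.

We will normalize H3.3 to input, center windows on the GAF summits, and average the signal over 4 kb on each side. The central kilobase will be compared with flanks 2–4 kb away, with a confidence interval obtained by resampling sites. Replicates will be inspected separately before being combined. Nucleosome density will be plotted alongside, so that a gap directly over the binding site is not mistaken for a drop in H3.3 per nucleosome.

If H3.3 exceeds the flanking level, we will report higher average turnover around these sites, stating that it is inferred from H3.3. We will not convert peak height into an absolute exchange rate.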